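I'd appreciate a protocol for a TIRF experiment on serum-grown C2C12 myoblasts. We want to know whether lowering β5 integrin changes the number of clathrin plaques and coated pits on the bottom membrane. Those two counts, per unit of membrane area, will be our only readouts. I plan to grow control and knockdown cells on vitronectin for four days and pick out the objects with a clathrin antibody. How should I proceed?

Your marker suits the job. Clathrin staining misleads when it is used to outline large αVβ5 networks, because about four-fifths of their area lacks it. Those need αV and stonin1. You are counting only clathrin plaques and coated pits, which contain clathrin by definition, so the stain shows exactly the objects you want. Vitronectin suits the job too, since small plaques appear on it at around four days.

1. Coat glass coverslips with vitronectin at 5 µg/mL, preparing those for both groups together.
2. Seed control and knockdown cells at equal density in DMEM with 10% serum. Start sparsely enough that you can still distinguish individual cells on day four.
3. Keep a parallel culture of each group to verify that β5 is still reduced on the day of fixation.
4. Fix at four days, permeabilize, and stain all the coverslips for clathrin in one session. Include a cell-outline stain and a coverslip without primary antibody to show the background.
5. Image with the same TIRF angle, laser power and exposure throughout. Choose cells from the outline channel so that their clathrin pattern doesn't influence your selection.
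6. Subtract background and apply one thresholding rule to every image, with the group labels hidden.
7. Set size and shape rules before comparing groups. Treat small, diffraction-limited spots as pits and larger patches as plaques. State the cutoff in your methods, because this classification rests on appearance.
8. Divide each count by the area of that cell's footprint. This prevents a change in spreading from being mistaken for a change in density.
9. Repeat with independently prepared cultures, and compare the groups using each culture as a replicate.

Go ahead with vitronectin and the clathrin antibody, and report plaque density and pit density for each group.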